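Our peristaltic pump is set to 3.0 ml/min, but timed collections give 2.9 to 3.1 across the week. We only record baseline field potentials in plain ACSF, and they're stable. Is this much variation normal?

Yes, that's normal. A range of 2.9 to 3.1 ml/min is only about 3% either side of your setting, which is fine for a peristaltic pump and too small to matter for field potentials in plain ACSF. With stable baselines, I wouldn't change anything.

Some of the spread is probably the measurement itself, since being two seconds out on a one-minute collection gives you 0.1 ml. The rest is ordinary variation as the tubing warms and wears. If you ever want a tighter figure, let the pump run for ten minutes, then collect for five and weigh it, taking 1 g as 1 ml.

A weekly check is plenty. Release the clamp overnight so the tubing doesn't flatten, and replace that section when it looks worn or the flow drifts steadily down by around 10%. Otherwise, carry on recording.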